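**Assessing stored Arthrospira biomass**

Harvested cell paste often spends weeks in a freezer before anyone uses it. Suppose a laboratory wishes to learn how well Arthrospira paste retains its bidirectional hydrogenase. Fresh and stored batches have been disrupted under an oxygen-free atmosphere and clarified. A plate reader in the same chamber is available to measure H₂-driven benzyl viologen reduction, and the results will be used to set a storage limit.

Clarified lysate should be desalted and then given reduced glutathione. An oxygen-free workspace alone may leave it with only about half its attainable rate and a working life of some thirty minutes, losses that could be blamed on storage. The first two steps matter most, and all are performed anoxically.

1. **Exchange the buffer.** Condition a 5 mL desalting column with 25 mL of 50 mM phosphate, pH 6.8, plus 10% glycerol. Run in 0.5 mL of lysate and recover the protein in about 2.5 mL.
2. **Supply the thiol.** Quantify the recovered protein and adjust to 0.5 mg/mL with 2.5 mM newly prepared reduced glutathione. Without thiol, desalted material still fades. Reserve 10 mM for samples exposed to air, since it aids partial recovery but prolongs the lag and slightly slows unexposed enzyme.
3. **Start the reaction.** Combine one part sample with ten parts H₂-equilibrated buffer at 30°C, for a final 1 mM benzyl viologen. Test whether 2.5 mM glutathione in this buffer further improves stability.
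4. **Collect the curve.** Read at 545 nm for about 200 minutes, staying within the linear range. Calibrate in the same plate using viologen reduced with titanium(III) citrate.
5. **Calculate activity.** In µmol H₂/min/mg, this is blank-corrected slope per minute × assay volume in mL ÷ (2 × absorbance per mM × mg protein in the well). Because lags occur, quote the opening 30 minutes, the steepest 30 minutes, and minutes 120–150.
6. **Run controls.** Verify that neither glutathione alone nor hydrogenase-free extract reduces the dye. Add the latter to prereduced viologen as well, since reoxidation can flatten a curve while the enzyme still works.

The resulting rates are net values and may not reflect H₂ saturation. The treatment has an uncertain mechanism and has not been validated across species. Before ranking batches, test one Arthrospira lysate with no treatment, desalting only, and desalting followed by thiol.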